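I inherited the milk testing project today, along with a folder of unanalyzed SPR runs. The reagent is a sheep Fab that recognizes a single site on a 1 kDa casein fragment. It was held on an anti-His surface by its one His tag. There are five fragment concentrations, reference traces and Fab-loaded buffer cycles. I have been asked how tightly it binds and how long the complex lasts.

The natural first move is to double reference and fit everything globally to a 1:1 model. But that assumes Fab leaves equally fast with and without peptide, and binding itself can apparently dislodge a singly tagged Fab. My blanks would miss that. With a fiftyfold mass difference, a 1% loss costs me half the maximum signal.

So I should first look for downturns or negative tails that deepen with concentration, and exclude sticking to the reference. Clean curves can keep the global fit.

Otherwise, I will keep association only as far as the plateau and fit R = Req × (1 − exp(−kobs × t)). The slope of kobs against molar concentration gives me ka. Forcing dissociation to zero would probably make the complex look too short-lived, so I need R = A × exp(−kd × t) + offset, timed from injection end, with the offset free to go negative. Then KD is kd/ka.

This is an approximation for an unproven mechanism. If changing the windows changes my answers, I will request biotinylated Fab.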